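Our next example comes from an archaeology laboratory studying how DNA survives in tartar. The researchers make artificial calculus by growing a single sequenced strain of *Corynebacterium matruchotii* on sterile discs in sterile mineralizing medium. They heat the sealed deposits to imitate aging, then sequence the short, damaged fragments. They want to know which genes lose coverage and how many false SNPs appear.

Can they simply map to the reference? With real calculus, we would hesitate. There, a sister species can map to the wrong genome, as *Candidatus* Tannerella abscondita does to *T. forsythia*, and its missing genes look like evolution. We would first assemble genomes and assign species by average nucleotide identity. But remember what went onto these sterile discs: one strain, already sequenced. No relative is present to contribute reads. So they should map to that strain's genome, measure coverage gene by gene, and count the variant calls as usual.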